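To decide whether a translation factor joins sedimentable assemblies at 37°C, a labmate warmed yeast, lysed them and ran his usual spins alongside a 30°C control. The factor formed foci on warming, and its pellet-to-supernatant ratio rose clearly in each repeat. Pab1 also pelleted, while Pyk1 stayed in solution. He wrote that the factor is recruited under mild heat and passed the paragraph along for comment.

His reading is sound. The danger with mild heat arises when a protein is missing from the native pellet, because a fragile association may have broken during lysis even with Pab1 retained. Crosslinking the cells beforehand can then recover it. Here the factor itself is enriched over the unstressed control, so its association evidently survived, and soluble Pyk1 argues against carryover of whole cells. Fixation is unnecessary for this question. He should keep the conclusion and present the ratios with his foci counts, adding colocalization if he wants to name the granule.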